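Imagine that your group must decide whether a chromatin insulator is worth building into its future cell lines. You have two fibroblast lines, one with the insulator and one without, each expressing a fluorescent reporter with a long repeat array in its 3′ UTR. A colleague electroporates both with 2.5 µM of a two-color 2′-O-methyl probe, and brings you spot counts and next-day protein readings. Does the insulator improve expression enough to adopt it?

You will want to divide one line's numbers by the other's. But that assumes the label left both alone. We know this chemistry doesn't trigger RNase H, and it binds beyond the ribosome's path, so we expect no loss of expression. What people overlook is a gain. From around 1.6 µM, message and protein can both climb, probably because the RNA lasts longer. Some lines respond and others don't, so your apparent insulator benefit could partly be a probe effect.

How do we get a comparison we can trust? In both lines, try doses from 0.05 to 5 µM, fix five hours later, and perform single-molecule FISH on the coding sequence. Pick out spots in three dimensions, one channel at a time, and then pair them. Pairs over probe spots tells you how many signals are confirmed. Pairs over FISH spots tells you how many transcripts you caught. Watch that second fraction flatten as dose rises, and judge it against two-color FISH, which itself agrees only about three times in four.

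Now comes the part I most want you to remember. Two methods can count an inflated population and agree beautifully. You need another experiment, with cells electroporated without any probe as the control. Measure RNA by quantitative RT-PCR and protein by cytometry, at 24 hours and whenever you plan to read out. Keep the lowest plateau dose that changes neither. Look first around 0.4-0.8 µM, though the evidence is slim, and other arrays or delivery methods may behave differently.

Then recount, between half an hour and five hours after loading, because detection drops considerably overnight. For whole-cell brightness, take off autofluorescence, then subtract reference times R from the reporter signal, where R is free probe's reporter-to-reference ratio under matching conditions. Confirm that rough estimate against spots. Now you can divide your numbers and judge the insulator.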